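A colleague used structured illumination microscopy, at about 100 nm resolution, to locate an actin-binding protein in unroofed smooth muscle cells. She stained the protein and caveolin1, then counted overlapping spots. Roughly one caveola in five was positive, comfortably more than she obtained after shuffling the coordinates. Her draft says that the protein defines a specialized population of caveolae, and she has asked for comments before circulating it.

Most people would first add a uniform membrane marker as another control. Like shuffling, however, it misses the fact that caveolae often border clathrin-coated structures. Protein on a clathrin rim blurs into the adjacent caveola and can give the same one-in-five overlap as a real partner.

She should repeat the staining with clathrin heavy chain as a third color in the same cells, running cavin1 and dynamin2 in parallel as caveolar and clathrin-associated references. After calibrating her scoring on those, she should mark each caveola as positive or negative and measure its distance to the nearest clathrin edge.

One caveolar radius plus her resolution gives about 150 nm as a starting boundary between near and far groups. That boundary is unvalidated, so she should also try others.

Her claim holds if the signal follows caveolae in the far group and exceeds both chance and dynamin2. If only the near group is positive, it remains unproven, and correlative platinum replica electron microscopy can help identify which structure carries the protein.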